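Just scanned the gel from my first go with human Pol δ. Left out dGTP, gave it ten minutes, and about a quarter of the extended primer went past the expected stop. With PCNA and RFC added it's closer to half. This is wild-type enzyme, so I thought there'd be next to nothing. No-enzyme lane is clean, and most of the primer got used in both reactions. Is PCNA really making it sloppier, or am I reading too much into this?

The increase is probably real, but it needn't mean Pol δ is sloppier. PCNA holds it at the stall, giving it more attempts to misinsert and extend. Even wild type can accumulate substantial read-through in ten minutes, especially at high dNTP concentrations. Trace dGTP in your other nucleotides could also contribute.

Next, sample at 0.5, 1, 2, 5 and 10 minutes, with and without PCNA/RFC, using fresh dNTPs at 10 and 100 µM. Keep ATP and salt identical, since the loading ATP can bring in contaminants. If fresh stocks reduce read-through under your original conditions, suspect the old ones.

Include exonuclease-dead Pol δ if available, as much greater bypass would show that your wild type is proofreading. For a tighter stop, use two or three consecutive template Cs.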